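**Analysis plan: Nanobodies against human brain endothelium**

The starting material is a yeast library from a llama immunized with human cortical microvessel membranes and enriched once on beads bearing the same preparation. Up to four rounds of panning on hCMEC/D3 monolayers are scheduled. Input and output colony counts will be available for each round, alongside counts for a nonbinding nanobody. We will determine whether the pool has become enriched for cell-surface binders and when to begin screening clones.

**Design.** Matrix carried in the immunogen may have made matrix binders the majority. Because monolayers also deposit matrix, enrichment over the nonbinding control cannot establish surface binding. Every round, beginning with round one, will therefore start on hCMEC/D3 matrix decellularized without enzymes. Collagen would omit most relevant antigens. After two hours at 4°C, unbound yeast and two washes will go onto live cells. Matrix-bound yeast will be counted and discarded.

**Primary measure.** Recovery on each substrate will equal yeast recovered divided by yeast applied to that substrate. We will report cell recovery divided by matrix recovery for every round. Values below one will indicate that matrix binding predominates.

**Decision rule.** Screening will begin when this ratio is well above one and cell recovery clearly exceeds the control's.

**Confirmation.** Clones will be tested on both substrates, then as soluble proteins on live cells and brain sections. Vessel staining alone will not qualify a clone, since basement membrane binders also produce it.

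**Limitation.** Support for this approach is limited, and without an unsubtracted arm we cannot attribute enrichment to subtraction alone.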